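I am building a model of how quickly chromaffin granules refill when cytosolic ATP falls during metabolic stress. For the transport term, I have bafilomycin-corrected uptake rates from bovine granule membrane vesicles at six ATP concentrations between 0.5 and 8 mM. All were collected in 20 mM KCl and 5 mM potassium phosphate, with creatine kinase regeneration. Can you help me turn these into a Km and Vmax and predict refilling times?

Those rates cannot yet support the prediction. Optimal chloride tracks ATP, so 20 mM is near the optimum at your upper end but inhibitory at your lower end. Your Km would absorb that effect and describe only this buffer.

First, replace the phosphate with HEPES-KOH, since 5 mM probably removes over half your activity. Keep creatine phosphate and creatine kinase, use magnesium acetate, and avoid sulfate and phosphoenolpyruvate, which also inhibit.

Then remeasure each ATP concentration across 0 to 100 mM chloride, spacing points closely below 30 mM, balancing with acetate and retaining your blanks. Describe the peaks with optimal chloride = a + b × [ATP]. Record oxonol V too. The potential should mostly survive at high chloride, so do not model the collapse as lost driving force.

For the transport term, interpolate the measured rates at the ATP and chloride concentrations your model assumes. Estimate relative refilling times from the inverse rates, within the measured range only. Treat them as provisional, because intact granules face a different mixture of anions, including phosphate.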